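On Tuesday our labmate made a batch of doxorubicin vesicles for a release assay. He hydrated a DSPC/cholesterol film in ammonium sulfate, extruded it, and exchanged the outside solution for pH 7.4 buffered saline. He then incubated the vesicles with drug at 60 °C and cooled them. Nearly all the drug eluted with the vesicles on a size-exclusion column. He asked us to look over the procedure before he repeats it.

A hasty review would wrongly tell him to drop the heating. That advice belongs to Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and appear to lose their gradient when hot. For them, pH 9 Tris also gives about double the entrapment of PBS, though some uptake requires no gradient. His membranes, however, are made of DSPC, a rigid phospholipid that melts near 55 °C. Such liposomes generally need heat to load and hold their gradient well enough during it. He should repeat the procedure at 60 °C in the same buffer.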